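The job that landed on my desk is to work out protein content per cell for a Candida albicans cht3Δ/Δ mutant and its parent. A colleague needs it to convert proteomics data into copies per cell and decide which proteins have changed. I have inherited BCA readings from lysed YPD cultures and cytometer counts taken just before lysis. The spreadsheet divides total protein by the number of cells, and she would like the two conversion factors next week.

Everything rests on the denominator. This mutant grows as chains and clusters in YPD broth at both 30°C and 37°C, and the cytometer counts each once. With m cells per particle, protein per cell comes out about m times too high. If the mutant's m is triple the parent's, unchanged proteins will all look tripled.

Longer growth will not fix this, sonication may not, and gating away clusters would drop cells whose protein is still in the lysate. I need growth conditions in which the cells come apart, applied equally to both strains.

1. I will make Winge agar from 0.3% yeast extract, 0.2% glucose and 2% agar (w/v).
2. I will streak both strains and incubate at 30°C for 24 hours.
3. I will restreak on fresh Winge agar for 14 hours at 30°C.
4. I will lift the cells off the plates, wash them and resuspend in PBS. For more material I will use more plates, since broth could restore clustering and liquid Winge can trigger filaments.
5. I will examine a few hundred particles per strain and calculate m as cell bodies divided by particles, using broth-grown mutant as a clustering control. Normal separation on this agar is not firmly established, so I need to see mostly singles and budding pairs in both strains. That appearance would not mean the deletion had failed.
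6. I will gate singlets by area versus width, in forward scatter and then side scatter, to confirm similar singlet fractions. If clusters remain, I will count cell bodies microscopically.
7. I will assay protein from the same suspensions and divide by total cells, taken as all yeast particles multiplied by m.

The factors must be labeled with medium and growth phase, and her proteomics samples must match them. If she needs to keep her broth data, I will have to count individual cell bodies in matching broth cultures instead of borrowing the plate values.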